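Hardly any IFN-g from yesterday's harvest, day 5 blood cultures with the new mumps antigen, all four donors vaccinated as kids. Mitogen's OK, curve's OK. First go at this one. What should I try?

My best bet is too little stimulus for a small memory population, since mumps T cell responses are often weak decades after vaccination. Titrate the antigen in triplicate, with blood diluted 1:5 rather than 1:10, and harvest on days 3 and 6 or 7. Try 0.1, 1 and 10 µg/mL for protein or inactivated virus, or 1 to 2 µg/mL per peptide for a pool. Peptides can give little signal in long blood cultures, probably because they degrade. This may not hold in every lab, so check by adding a 24-hour culture in undiluted blood. If only that works, keep it or use low-endotoxin protein for day 5.

The prep itself is the next suspect. Antigens sold for serology can contain azide or detergent, so check the datasheet and add your top dose to some mitogen wells. If that signal drops, dialyse it or switch to a culture-grade prep. For virus lysate, include the matching uninfected control.

Run tetanus toxoid or a CMV antigen in known responders alongside, ideally in the same format as your mumps antigen, because mitogen can work in cultures too poor to support recall. If these fail too, use fresher heparinised blood and check for evaporation. If they work, someone with a recent MMR or past mumps is your best test of the antigen, and a negative there argues for another prep.

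If only your childhood vaccinees stay flat, move to PBMC ELISpot at about 300,000 cells per well, expanding with antigen and IL-2 for ten days first if necessary.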